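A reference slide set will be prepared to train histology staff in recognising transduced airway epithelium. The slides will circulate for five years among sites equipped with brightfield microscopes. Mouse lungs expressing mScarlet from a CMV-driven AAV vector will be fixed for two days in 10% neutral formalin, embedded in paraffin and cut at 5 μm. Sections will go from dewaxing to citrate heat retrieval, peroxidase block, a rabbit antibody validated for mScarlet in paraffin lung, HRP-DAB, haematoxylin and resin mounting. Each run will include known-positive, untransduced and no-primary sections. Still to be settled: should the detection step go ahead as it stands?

The detection step must give a signal that trainees can read by brightfield and that will survive five years of handling. Native mScarlet fluorescence would serve neither purpose, so its loss during processing is immaterial. Oxidised DAB is insoluble, withstands dehydration and clearing, and keeps well under resin. Haematoxylin may pale somewhat, but that would not change which cells appear brown.

Two days in formalin will mask some epitopes through crosslinking. This is nevertheless an ordinary fixation time, citrate retrieval is included, and the antibody is validated for this protein in paraffin lung. A retrieval failure would show in the known-positive section. Neutral formalin also limits the brown acid haematin deposits that could mislead a beginner looking at such a blood-rich organ.

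A subtler possibility is that dosed lungs contain more inflammatory cells than untransduced lungs, bringing extra peroxidase, immunoglobulin and macrophage pigment. A clean untransduced section would not exclude those sources of colour. However, peroxidase is blocked, and a rabbit primary avoids the anti-mouse secondary that would recognise tissue immunoglobulin. Residual pigment or enzyme activity would also appear without primary antibody, as would endogenous biotin if the detection system used it. Scattered leukocytes are in any case distinguishable from a stained epithelial lining, particularly with a nuclear counterstain.

The CMV promoter can lose activity in mouse airway, so some cells carrying vector may remain unstained. That would matter in a measurement of delivery efficiency. Here the task is to recognise reporter-expressing epithelium, and a mosaic of positive and negative cells is useful teaching material. Expression is also settled at fixation, so promoter behaviour has no bearing on shelf life or the choice of chromogen.

None of these considerations exposes a gap that the protocol and its existing controls leave open. Confidence is high that the method will give specific, durable slides readable at every participating site. Detection should go ahead as written, with HRP-DAB, haematoxylin and resin mounting.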